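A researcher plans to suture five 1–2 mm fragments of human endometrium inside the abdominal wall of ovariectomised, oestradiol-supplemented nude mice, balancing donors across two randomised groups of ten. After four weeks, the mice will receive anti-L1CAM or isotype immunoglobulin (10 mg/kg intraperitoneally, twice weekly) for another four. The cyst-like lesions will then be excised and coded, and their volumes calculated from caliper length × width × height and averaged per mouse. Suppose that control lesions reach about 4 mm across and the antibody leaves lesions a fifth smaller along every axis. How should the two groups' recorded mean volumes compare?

Volume depends on the product of three dimensions, so a lesion that is a fifth smaller along every axis has 0.8 × 0.8 × 0.8 = 0.512 of the control volume. A control lesion about 4 mm in each direction will be recorded as roughly 64 mm³, and a treated lesion of 3.2 mm as roughly 33 mm³.

These lesions are rounded, so could treating them as cuboids distort the comparison? Length × width × height overstates an ellipsoid's volume about 1.9-fold, making the true volumes nearer 34 and 17 mm³. However, that factor cancels from the ratio unless treatment changes lesion shape, and here all three axes shrink in proportion.

Soft cysts also yield a little under calipers, and each reading may be out by roughly 0.1–0.2 mm. That is well below the 0.8 mm difference between groups. Coding prevents the measurer from knowingly pressing harder on one group, any slight compression affects both similarly, and averaging up to five lesions in each of ten mice reduces the random error further. The method is therefore adequate for an effect of this size.

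The anti-L1CAM group's recorded mean volume should be about half that of the isotype group: roughly 33 mm³ against 64 mm³, a reduction of about 49%.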